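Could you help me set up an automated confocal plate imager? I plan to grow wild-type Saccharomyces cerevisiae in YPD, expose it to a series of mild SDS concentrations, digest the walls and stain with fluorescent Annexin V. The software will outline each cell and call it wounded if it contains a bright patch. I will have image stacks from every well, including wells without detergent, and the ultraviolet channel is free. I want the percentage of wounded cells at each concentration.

The detail that matters is the wall digestion. Yeast prepared this way show Annexin V patches at bud scars, their old division sites, even without detergent. Your software would call those cells wounded, so use the free channel to show it where the scars are.

1. Include three hours in 0.02% SDS as a reference, and process the mock wells identically.
2. Digest for 90 minutes at room temperature with 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol.
3. Wash in sorbitol buffer, stain for 20 minutes with Annexin V in its calcium-containing binding buffer, and then stain chitin with Calcofluor white.
4. Inspect the mock images yourself. Patches should lie mostly on chitin rings, which are the scars. Widespread signal suggests digestion damage or dead cells. If there is no signal, confirm that the reference wells stain.
5. Have the software reject patches on rings and retain all others. It must go by shape, because SDS-induced patches coincide with chitin spots. Masking everything bright in Calcofluor would erase the wounds too.
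6. At each concentration, divide the cells with a retained patch by all cells scored, and compare with mock.

For a cross-check, measure dye uptake in separate wells, using 2 ng/ml DAPI in YPD for 15 minutes. Compare no addition, SDS, 20 mM EGTA, and SDS with EGTA. At 0.02% SDS, expect about a tenth of cells to stain without the chelator and about three quarters with it. EGTA may prevent resealing or may make the detergent more damaging, so do not calibrate the software to either number as an exact wounding rate.

Run the plate with both stains, and define a positive cell as one with Annexin V signal outside the rings.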